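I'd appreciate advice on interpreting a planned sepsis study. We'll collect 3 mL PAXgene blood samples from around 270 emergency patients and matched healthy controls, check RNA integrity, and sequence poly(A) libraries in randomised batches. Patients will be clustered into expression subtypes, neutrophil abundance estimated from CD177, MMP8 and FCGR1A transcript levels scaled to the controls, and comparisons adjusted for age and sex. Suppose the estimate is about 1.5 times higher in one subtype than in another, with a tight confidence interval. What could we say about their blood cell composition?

I first ask what would make these transcripts a cell count. Each neutrophil would need to carry about the same amount of them in both subtypes, and these three genes fit that requirement poorly. CD177 is expressed by a variable subset of neutrophils and is strongly induced in sepsis. MMP8 is concentrated in immature cells released during emergency granulopoiesis. FCGR1A encodes CD64, which is low on resting neutrophils, rises sharply with infection and is also expressed by monocytes.

Could that explain the whole difference? I would need only a 50% change in average expression per cell, while these transcripts can shift roughly tenfold or more in sepsis. Clustering on expression is also likely to separate patients by those very activation states. Scaling to healthy controls only changes the units, age and sex adjustment leaves activation untouched, and a tight interval just shows that the score is precise.

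I would report a 1.5-fold higher neutrophil activation and immaturity score, from which blood composition can't be determined. That subtype could have more, equal or fewer neutrophils. To find out, I would obtain a differential count, including immature granulocytes, from a parallel EDTA tube, because PAXgene lyses the cells. Admission blood counts may already provide this.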